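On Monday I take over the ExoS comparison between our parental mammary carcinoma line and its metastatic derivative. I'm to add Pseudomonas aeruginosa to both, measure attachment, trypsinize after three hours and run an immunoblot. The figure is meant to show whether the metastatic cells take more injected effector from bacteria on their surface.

The routine is to confirm equal binding and call whatever survives trypsin injected, but that overlooks uptake. Carcinoma lines that bind alike can differ several-fold in both internal bacteria and protected ExoS. Whether those bacteria supply the extra ExoS isn't settled. So I'll stain outside bacteria on parallel slides, fix, permeabilize and stain all bacteria in a second color, scoring second-color-only ones as internal. Only their virtual absence from both lines, with equal binding and viability, would justify "injected." Failing that, my figure will show counts and protected, cell-associated ExoS without assigning a route.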